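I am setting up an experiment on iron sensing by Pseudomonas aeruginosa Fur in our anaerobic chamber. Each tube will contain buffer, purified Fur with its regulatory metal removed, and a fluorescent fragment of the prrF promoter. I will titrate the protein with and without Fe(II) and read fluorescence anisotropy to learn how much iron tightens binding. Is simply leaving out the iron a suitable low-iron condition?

Yes, it is the right control. The concern about anaerobic iron omission belongs to living cultures. There, at least one P. aeruginosa strain on nitrate nearly ceases growing but hardly induces its starvation transcripts. Since not all labs find this, anyone growing cells should check PrrF under both omission and treatment with the iron-binding protein calprotectin. Your tubes hold purified protein and DNA, so nothing has to grow or mount a response.

Use deoxygenated, metal-depleted buffer and clean labware, because stray divalent metals can activate Fur. Prepare the Fe(II) fresh inside the chamber and give the control tubes the same volume of its solvent. Run identical protein dilutions in both series, let them equilibrate, and keep them sealed while reading. Include probe-only tubes with and without iron to detect effects on the dye, and an unrelated DNA fragment to assess nonspecific binding.

Then fit the two binding curves, using the series without added iron as your baseline.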